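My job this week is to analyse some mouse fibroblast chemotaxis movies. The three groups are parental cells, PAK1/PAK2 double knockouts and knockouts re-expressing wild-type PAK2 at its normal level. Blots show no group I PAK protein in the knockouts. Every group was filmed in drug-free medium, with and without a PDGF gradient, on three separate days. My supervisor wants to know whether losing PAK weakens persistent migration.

I'd be wary if these cells contained drug-inhibited or kinase-dead PAK. The inactive protein can apparently collect as a scaffold and push PI3K signalling too high, making catalysis look more necessary than it is. That finding varies between labs, so in such an experiment I'd check phospho-AKT and cortactin rings myself and try PI3K co-inhibition.

These knockouts have no PAK protein to collect, though, and the add-back is wild type. The ordinary comparison is right, and it needs no PI3K inhibitor arm.

I'll trim tracks to a common duration and divide each cell's net displacement by its path length. For each group and day, I'll subtract mean persistence without PDGF from mean persistence in the gradient. Then I'll compare those responses across groups, treating days as replicates and reporting speed and alignment separately.

If the knockouts respond less and the add-back restores the response, I'll conclude that PAK contributes to gradient-induced persistence. I'll word that as a role for the protein, since deletion removes its binding and catalytic functions together.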